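It would be easy to read "immortalised with large T" as meaning that mouse fibroblasts have no working p53, their damage-response regulator. From today's reading, that's wrong. Heavy, persistent DNA damage can still turn on p53's target genes, probably because large T only holds the protein in check.

I'd have misread the speech work too. Software set to strip all variability from a speaker's vowels can leave a good deal in the headphones, probably because its tracking and filtering are imperfect. The mechanisms are unrelated, but each time a label promises an absence that the system doesn't deliver.

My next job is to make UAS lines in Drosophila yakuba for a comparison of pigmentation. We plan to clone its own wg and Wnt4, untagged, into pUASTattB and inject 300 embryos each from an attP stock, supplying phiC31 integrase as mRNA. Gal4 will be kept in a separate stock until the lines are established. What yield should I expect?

My label is "no Gal4, so no expression". The hsp70 promoter remains capable of working, as p53 does, and its basal output is my equivalent of the sound left in the headphones. Because developing tissues react to small doses of Wnt, a forecast based on ordinary transgenes could be far too high. I might then blame the landing site unfairly.

In D. melanogaster, untagged Wg, Wnt2, Wnt4, Wnt6 and Wnt10 in this vector can kill larvae or pupae, probably from leak, and the yield can stay at zero despite more embryos, dilution or cooling. Other labs do get functional Wg lines, and for D. yakuba I have only a suspicion. I'll specify two flanking gypsy insulators from the beginning, since that design can recover melanogaster lines. Then I'll inject one batch per construct beside GFP in the same backbone, follow survival through to fertile adults, and expand only if it matches the control.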